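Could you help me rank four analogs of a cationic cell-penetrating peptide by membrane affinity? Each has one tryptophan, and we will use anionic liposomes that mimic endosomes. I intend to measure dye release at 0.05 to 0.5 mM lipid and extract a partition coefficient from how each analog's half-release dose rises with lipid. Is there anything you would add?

Add a binding measurement, since release could rank your analogs differently. For L18W-PGLa on POPE:POPG, leakage yields coefficients up to about eight times the tryptophan values, which themselves vary non-monotonically with peptide and lipid concentration. Either readout may misjudge binding.

Start with two or three compositions per analog. Compare both readouts with free peptide measured after ultrafiltration, at identical concentrations, buffer, temperature and incubation time. Give every analog its own liposome-free recovery control.

For the optical measurement, confirm that binding shifts the emission. Incubate without dye for an hour, excite stirred samples at 280 nm, and subtract liposome blanks. Fit two log-normal bands, constraining the free band's position and width to those of that analog in buffer. Free peptide F is the reference concentration times the free-band amplitude relative to the reference. With total peptide P and lipid L, calculate K = 55.3 M × (P − F)/(LF).

Repeat across your working range, and label the coefficients apparent. Rank the analogs at shared concentrations using the spectra, and let ultrafiltration decide wherever it disagrees.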